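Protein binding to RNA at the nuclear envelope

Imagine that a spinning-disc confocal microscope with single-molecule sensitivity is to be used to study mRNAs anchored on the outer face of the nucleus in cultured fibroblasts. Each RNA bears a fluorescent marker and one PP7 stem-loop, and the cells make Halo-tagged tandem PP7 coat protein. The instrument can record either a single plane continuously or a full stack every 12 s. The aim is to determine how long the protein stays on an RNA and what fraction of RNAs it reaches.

The conventional choice is to collect stacks, trusting a high-affinity protein to stay put between them. Affinity, however, does not specify how long a visit lasts. At the plasma membrane of U-2 OS cells, this protein remains on one loop for about 3.6 s on average. Stacks 12 s apart would miss most visits of that length and could join separate visits into one apparently long event. The figure comes from TIRF imaging in a different cell type, so dwell at the fibroblast nucleus must be measured directly.

Record one plane continuously. Sparse labelling with about 1 nM JFX-646 ligand and 100 ms exposures works in TIRF and is a starting point here. A pilot should confirm that single molecules are detectable and that typical visits extend over several frames. If they span too few, shorten the interval. Classify each trace into on and off periods and analyse the on-times. Off-times vary with protein concentration and do not by themselves measure affinity.

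A spot can vanish without dissociating, so three checks follow. The RNA must remain visible, which guards against movement out of the plane. Laser power should be varied, for example eightfold, to expose bleaching. A loop of roughly tenfold lower affinity should be imaged to show whether the durations reflect binding. Dwell that declines with increasing power is a lower bound, and the light should be reduced. Dwell that is steady with power and shorter on the weak loop is an approximate residence time, though tracking dropouts may truncate some events.

Recruitment requires separate movies. The TIRF recipe uses 100 nM ligand, with 500 ms protein and 300 ms RNA exposures every 2 s for 5 min, and counts any RNA colocalised for at least 8 s at least once. On the confocal, check that threshold against RNA lacking the loop, which should score near zero. Never impose it on dwell data, where it selects the longest visits.

Use single-plane imaging for both measurements, and let the measured dwell determine the final frame interval.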